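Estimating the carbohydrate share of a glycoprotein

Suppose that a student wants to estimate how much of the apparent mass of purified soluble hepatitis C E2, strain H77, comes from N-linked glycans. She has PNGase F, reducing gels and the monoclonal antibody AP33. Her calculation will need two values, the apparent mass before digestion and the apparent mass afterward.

The usual approach takes both values from a Western blot, but here the second would be missing. AP33 requires no sugar for binding, yet it leaves the lane of PNGase F-treated E2 blank while the protein remains in the gel. Measure both on a Coomassie-stained gel, with an enzyme-only lane because PNGase F migrates close to the product. Divide the drop in mass by the starting mass. A shift from about 65 to 35 kDa gives 30/65, so report that glycans contribute a little under half of the apparent mass.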